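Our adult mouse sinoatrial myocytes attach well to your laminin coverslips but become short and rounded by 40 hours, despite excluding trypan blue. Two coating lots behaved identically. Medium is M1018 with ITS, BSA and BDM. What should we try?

Try replacing the BDM with 20 µM (S)-nitro-blebbistatin from plating first. Good attachment on two lots makes the coating an unlikely cause, and rounded cells that exclude trypan blue have usually contracted or remodelled with their membranes intact. BDM suppresses contraction, but these cells tend to shorten and round up in it by 40 hours anyway. Ordinary blebbistatin at about 6.5 µM also preserves length, though you may lose a few spindles. Add either to warm medium and protect it from light. For fluorescence work, use the nitro form or try para-aminoblebbistatin, as both avoid most of blebbistatin's fluorescence and blue-light toxicity.

Next, check that your bicarbonate matches the incubator. M1018 is a Hanks' salts MEM, normally used for myocytes with about 0.35 g/l bicarbonate in 2% CO2. At 5%, that recipe runs acidic. Equilibrate a cell-free dish overnight and measure its pH immediately, aiming for 7.3 to 7.4. If it is low, use 2% CO2 or an Earle's salts medium designed for 5%. Weigh the dish before and after too. If it loses more than about 5% of its medium, refill the water pan and culture in 2 ml per 35 mm dish.

The third possibility is isolation damage that shows up late. Granular or blebbed cells, or shortening within the first few hours, would call for shorter digestion, gentler trituration and slower calcium reintroduction.

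Results with these inhibitors vary between labs, so once the pH is right, split one isolation between BDM and (S)-nitro-blebbistatin on the same coating lot, and photograph the same fields at 2, 24 and 40 hours. Measure length and count spindles as a fraction of all cells, since a few can still look fresh in a failing dish. Better retention of both in (S)-nitro-blebbistatin gives you your answer, while early deterioration in both dishes points to the isolation.

Some shape change can still occur in cultured sinoatrial cells, so wash out the inhibitor and check spontaneous firing and the isoproterenol response before discarding them. Contraction returns more slowly after blebbistatin. If neither condition holds them for 40 hours, run the experiment at about 24 hours, adding any vector as soon as the cells attach.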